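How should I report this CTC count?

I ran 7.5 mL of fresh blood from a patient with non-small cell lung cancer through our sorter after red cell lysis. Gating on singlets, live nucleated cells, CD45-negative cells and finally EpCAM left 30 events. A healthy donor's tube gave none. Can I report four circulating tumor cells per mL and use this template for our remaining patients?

Reporting four per mL as the total would omit every tumor cell carrying CD45, which they can pick up from leukocyte vesicles. That might be around a third of them, but estimates vary enormously and come from imaging, so measure your own fraction.

On the next draw, identify leukocytes with CD3, CD14, CD16, CD19, CD20 and CD56 in one lineage channel, dropping CD56 if the tumor expresses it. Read CD45 separately. Keep scatter generous, and select EpCAM-positive cells on both sides of the lineage gate, using healthy blood and fluorescence-minus-one thresholds.

Use CD45 only to split the lineage-negative cells, and count both subsets. Sort the lineage-positive events into their own tube, since real CTCs sometimes have CD3, CD14 or CD16. Image those and the CD45-positive subset, ideally adding copy-number profiling, because doublets occur and purity is unproven.

Add the verified lineage-positive cells to both lineage-negative counts and divide by 7.5 mL. List each subset beside its background in 7.5 mL of donor blood. Conventional prognostic cutoffs do not apply to the sum.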